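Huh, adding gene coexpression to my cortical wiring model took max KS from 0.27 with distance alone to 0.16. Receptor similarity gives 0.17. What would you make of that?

It's a sizeable improvement, but it probably reflects better short-range structure, with nothing yet specific to genes. In human cortical networks, max KS responds most to short edges through clustering, so a model can score well while missing the long edges that do more to place hubs.

Coexpression and receptor similarity share broad cortical gradients, and 0.16 versus 0.17 is a tie unless repeated simulations show otherwise. Both also add a free parameter and spatially smooth structure, which could lower the energy by themselves.

I'd check these in order:

- Measure the fraction of real edges recovered by each model, split at roughly 30 and 90 mm for human cortex, and correlate real and synthetic nodal degree to see whether hubs land in the right places. Beating distance alone on long edges and hubs would be a real advantage for a molecular term, which KS can't establish because it ignores location.
- Refit with at least 100 surrogate maps that preserve spatial autocorrelation, using the same search budget. If they also reach about 0.16, as they well may, smoothness explains the gain. If the real maps beat nearly all of them, their anatomical arrangement matters.
- Simulate 50 to 100 fresh networks at each optimum to get error bars, and see which KS component improved, since the maximum only reports the worst one.
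- Correlate the two similarity matrices after removing distance, then fit them together. No further gain on held-out participants would suggest shared information.
- Run distance plus matching as a benchmark, since it often reaches 0.10 to 0.15 with no biological annotation.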